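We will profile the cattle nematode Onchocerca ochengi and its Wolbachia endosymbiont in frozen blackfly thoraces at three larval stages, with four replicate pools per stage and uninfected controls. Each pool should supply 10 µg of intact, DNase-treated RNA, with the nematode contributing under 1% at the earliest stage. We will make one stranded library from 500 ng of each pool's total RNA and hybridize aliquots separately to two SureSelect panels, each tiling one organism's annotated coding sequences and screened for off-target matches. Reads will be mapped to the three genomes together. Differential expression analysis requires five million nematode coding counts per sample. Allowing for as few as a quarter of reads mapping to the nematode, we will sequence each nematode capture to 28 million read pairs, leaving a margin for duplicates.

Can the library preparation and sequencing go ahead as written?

The sequencing calculation gives seven million nematode read pairs per sample, of which about 71% must survive duplicate handling and assignment to coding sequences. It therefore depends on a quarter really being the lower limit after capture, particularly at the earliest stage.

Several other concerns are already addressed. DNase treatment limits genomic DNA that the baits would otherwise capture. Screened probes, joint mapping and uninfected controls guard against mistaking fly reads for parasite reads. Using total RNA also suits Wolbachia, whose messages would largely be lost during poly(A) selection.

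The difficulty is using that same library for the nematode. Its share of under 1% is mostly ribosomal RNA. If messages make up a few percent of that share, the panel's targets are at most a few parts in ten thousand of the library. Raising them to a quarter requires roughly a thousandfold enrichment, and considerably more if the larvae contribute only a tenth of a percent. Capture may achieve this, but it is not a conservative assumption when even slight ribosomal carryover competes with the target. Nematode ribosomal reads would also count as mapped while supplying no coding counts. Furthermore, 500 ng contains at most around a hundred or two picograms of nematode message before preparation losses, so deeper sequencing might mainly recover duplicates. Both risks are greatest at the earliest stage, where poor detection could be mistaken for developmental regulation.

Nothing about the material forces this compromise. The RNA is intact, and 95% of each pool would go unused. Poly(A) selection from several micrograms would remove most ribosomal RNA while admitting many more nematode messages, leaving capture mainly to separate them from fly messages. Results with capture from total RNA differ between labs, so I cannot be sure the original design would fail, but I am fairly confident this would improve its coding yield substantially.

I recommend revising the preparation to two stranded libraries per pool at every stage, retaining total RNA for the Wolbachia capture and using poly(A) RNA selected from about 5 µg for the nematode capture. Before fixing the depth at 28 million pairs, sequence one earliest-stage capture and confirm that it supplies five million usable coding counts.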